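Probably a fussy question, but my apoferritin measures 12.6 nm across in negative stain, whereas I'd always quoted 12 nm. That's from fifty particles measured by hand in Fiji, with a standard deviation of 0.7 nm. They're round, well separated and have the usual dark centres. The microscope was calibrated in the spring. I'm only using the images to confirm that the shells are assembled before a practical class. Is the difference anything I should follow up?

No, there's nothing to follow up. Round, well separated particles with dark centres are just what assembled apoferritin should look like, and 12.6 nm is a perfectly normal measurement. The familiar 12 nm is a rounded figure, and values of 12 to 13 nm are commonly quoted.

Your mean is precise to about 0.1 nm, so the difference is unlikely to be sampling noise, but the method has small biases that easily cover 5%. Shells flatten a little as they dry, the apparent edge depends on stain depth and defocus, and magnification calibration is usually only good to a few percent. Placing each end of a line just 0.3 nm further out would account for all of it, and that may be only a pixel in your images. The 0.7 nm spread is also ordinary for hand measurements.

Go ahead with the class, and describe the shells as about 12 to 13 nm across. Keep this grid in a dry box as a backup, since it should last for months, and save a good image with a scale bar. If the students measure particles themselves, have them agree on where the edge is first, or let them discover how much that choice shifts their answers.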